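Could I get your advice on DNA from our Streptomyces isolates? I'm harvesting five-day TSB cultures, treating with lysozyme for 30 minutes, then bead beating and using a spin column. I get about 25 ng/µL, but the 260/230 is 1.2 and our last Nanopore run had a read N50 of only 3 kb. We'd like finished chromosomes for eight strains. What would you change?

I'd drop the bead beating, which is probably shearing your DNA, and replace the column with salting out. Harvest at 24 to 48 hours from TSB with 0.5% glycine in baffled flasks, since young mycelium lyses more easily.

Wash the pellet, digest with 2 mg/mL lysozyme and RNase A for an hour at 37°C, then with 1% SDS and 0.5 mg/mL proteinase K for two hours at 55°C. Add NaCl to 1.25 M, extract with chloroform, and spool from 0.6 volumes of isopropanol. Two 70% ethanol washes should improve your 260/230. Dissolve overnight and use wide-bore tips.

Try two strains first, adding CTAB cleanup if purity stays poor. Aim for 50 to 100-fold coverage with ligation barcoding and an N50 above 20 kb. Check the ends carefully, because these linear chromosomes have terminal inverted repeats that assemblers can collapse.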